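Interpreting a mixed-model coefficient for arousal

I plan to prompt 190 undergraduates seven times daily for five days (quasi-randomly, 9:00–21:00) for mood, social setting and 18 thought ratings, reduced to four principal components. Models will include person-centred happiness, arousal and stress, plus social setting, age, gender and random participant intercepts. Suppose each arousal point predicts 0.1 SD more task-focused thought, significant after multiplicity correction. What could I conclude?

You could conclude that when students feel more aroused than usual, they also report more task-focused thought, by about 0.1 SD per point, at the same happiness, stress and social setting. This is a within-person association, and it does not establish that arousal causes focus.

Person-centring compares each student with their own average, so the result cannot simply reflect energetic people being more focused people. It says nothing about differences between students, for which you would add each person's mean arousal. Its practical size depends on your scale. If arousal typically departs from someone's average by one point, the shift is small, and even a three-point swing predicts only 0.3 SD.

Could time of day produce it? Arousal and focus might both be higher during teaching hours and lower in the evening, and quasi-random prompts cover that rhythm without removing it. If time explained roughly 5% of the variation in each, and the rhythms matched, it would contribute a correlation of about 0.05, which could be an appreciable part of a small effect. It would still be true that students are more focused when more aroused, so your conclusion holds. To claim the link is independent of the daily schedule, you would need to add time to the model.

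Because both ratings come from the same moment, direction remains open. Arousal may support concentration, or an engaging task may raise both.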